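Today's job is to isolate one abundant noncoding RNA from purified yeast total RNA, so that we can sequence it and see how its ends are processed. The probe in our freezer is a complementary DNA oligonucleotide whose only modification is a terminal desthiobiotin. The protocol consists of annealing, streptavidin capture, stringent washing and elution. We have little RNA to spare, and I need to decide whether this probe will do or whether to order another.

Preinstalled desthiobiotin is a concern when a probe is photocrosslinked to RNA, because weak contacts from the tag or linker can become permanent and bury the target in background. That calls for an alkyne probe, tagged afterwards. My oligonucleotide has no photoreactive group, however, and nothing gets crosslinked. Base pairing holds the target, while fleeting tag contacts wash away. Adding a click step would only waste RNA. I will use the probe we have, run the usual scrambled oligonucleotide alongside it, confirm enrichment by RT-qPCR and sequence the eluate.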